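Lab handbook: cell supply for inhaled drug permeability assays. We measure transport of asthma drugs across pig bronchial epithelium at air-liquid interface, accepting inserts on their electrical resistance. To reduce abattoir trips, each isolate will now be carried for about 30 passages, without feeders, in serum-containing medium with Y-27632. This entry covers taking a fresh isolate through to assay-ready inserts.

1. **Expand at 2% O₂ from the day of isolation**, with 5% CO₂ and balance nitrogen, humidified at 37 °C. Cells carried this far in a standard incubator reach confluence but almost always detach within about two weeks of airlift. Lowering oxygen then will not save them.
2. Use collagen I and 3:1 DMEM:F12 containing 10% serum, cFAD supplements and 10 µM Y-27632, since serum-free alternatives may not sustain growth.
3. Plate 200,000 cells/cm² on inserts. Allow two to four days for the sheet to close, then supply differentiation medium only from below.
4. Move to ambient oxygen for differentiation and retain Y-27632, because late-passage sheets tend to develop gaps without it.
5. Qualify each donor over at least three weeks, with and without inhibitor, since growth and routine markers cannot identify stocks that will fail. Multiply blank-subtracted ohms by membrane area. Good inserts can hold above 1,000 Ω·cm².

The oxygen setting rests on limited work from one laboratory and may not be optimal, so complete step 5 at your assay passage before dosing.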